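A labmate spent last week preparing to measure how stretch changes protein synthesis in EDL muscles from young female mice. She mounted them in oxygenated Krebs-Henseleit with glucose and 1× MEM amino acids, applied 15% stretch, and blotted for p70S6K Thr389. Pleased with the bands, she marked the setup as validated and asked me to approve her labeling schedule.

Replace the buffer with DMEM containing 25 mM glucose before labeling anything. Her present solution can let stretch activate mTOR while synthesis shows no measurable gain, so those bands validate only signaling. DMEM supports an increase in both. Because the supporting evidence is narrow, she should first compare ³H-phenylalanine incorporation in a few stretched and resting muscles in DMEM, repeating her signaling controls there. I would approve the schedule once incorporation itself goes up and she has used that difference and its variability to set group sizes.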